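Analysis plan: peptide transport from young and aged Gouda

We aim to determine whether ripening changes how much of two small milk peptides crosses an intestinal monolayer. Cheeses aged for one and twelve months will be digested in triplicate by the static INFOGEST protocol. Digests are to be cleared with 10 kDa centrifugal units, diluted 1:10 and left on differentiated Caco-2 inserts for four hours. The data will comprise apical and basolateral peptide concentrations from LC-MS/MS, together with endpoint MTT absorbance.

The detail that matters is the pairing of a 10 kDa cutoff with only tenfold dilution, with MTT as the sole safeguard. Digests prepared this way reduce Caco-2 transepithelial electrical resistance (TEER) in 2–4 hours, and viability usually remains acceptable. Peptides escaping through a damaged barrier could be scored as absorbed. We will therefore default to 3 kDa filtration, which preserves the barrier better, and make TEER a condition of inclusion.

Preparation. A water digest will accompany the cheeses through every stage. After centrifugation (4,500 × g, 10 minutes, 4°C), supernatants will be ultrafiltered at 3 kDa (4,000 × g, 60 minutes, 4°C), filtered at 0.22 µm and diluted 1:10 in serum-free, phenol red-free DMEM. Peptide recovery is not established and larger peptides may be lost, so both targets will be quantified on either side of ultrafiltration.

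Acceptance. TEER will be recorded before dosing and at two and four hours, followed by MTT. Identically washed medium-only wells will serve as controls, and a sharp fall in their resistance will halt the work until handling is corrected. Each later reading will be divided by its own baseline, and that quotient by the corresponding control quotient. Both values must be at least 0.80, with viability at least 80% of control. Recovery by four hours will not excuse failure at two.

Local verification. Findings are not consistent across laboratories, and the protection is unconfirmed for very fatty foods such as cheese. We will first divide each digest between 10 and 3 kDa units and test replicate wells at 1:10 for the full exposure. A failing water digest will implicate the digestive fluids, and a failure confined to cheese will implicate the food.

Decision. We will retain 10 kDa if it passes, adopt 3 kDa if it alone passes, and dilute further and retest if both fail. The ripening comparison will include only passing digests with enough peptide recovered to quantify.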